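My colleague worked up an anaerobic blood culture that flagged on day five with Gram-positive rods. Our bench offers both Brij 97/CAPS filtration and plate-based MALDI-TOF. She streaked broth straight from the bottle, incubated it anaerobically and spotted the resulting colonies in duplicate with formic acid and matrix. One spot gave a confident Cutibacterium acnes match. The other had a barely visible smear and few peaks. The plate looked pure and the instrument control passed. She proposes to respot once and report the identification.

The usual response to one weak spot is to blame transfer and repeat it. That reasoning fails when the preparation has already removed the organism. Two minutes in Brij 97/CAPS at pH 11.7, followed by filtration, can do this to C. acnes despite its thick wall, and often to Neisseria meningitidis, reportedly through lysis. Reports are inconsistent, so anyone using that preparation should check each target in seeded blood bottles instead of trusting wall type.

Here, however, she spotted colonies grown from broth taken straight from the bottle. These cells met neither the buffer nor a filter, so a buffer tolerance test would explain nothing about her result. The faint smear accounts for the sparse spectrum, while the confident match fits the Gram stain and the slow anaerobic growth.

Her plan is sound. She should spread a thin, even film from an isolated colony, add 0.5 µL of formic acid, dry it and overlay 1 µL of matrix. If the repeat agrees, she can report C. acnes under the normal acceptance criteria.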